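A biochemist purifying bacterial envelope complexes would naturally assume that once cells burst, lysozyme has finished digesting their walls. Yet inaccessible fragments probably survive and drag other proteins into the preparation. Digesting after detergent has exposed the wall gives a cleaner product.

Similarly, an hour in strong acid leaves some coarse cellulose powders partly undissolved, probably because their packing slows its entry. Milling and longer swelling recover more glucose. Both remedies probably work by improving access to material that the usual treatment misses.

**Exercise**

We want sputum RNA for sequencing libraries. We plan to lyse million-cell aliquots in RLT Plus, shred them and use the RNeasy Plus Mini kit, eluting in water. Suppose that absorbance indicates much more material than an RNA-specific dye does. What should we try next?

**Solution**

A smooth lysate need not be fully opened, and anything still enclosed evades cleanup. Sputum bacteria probably survive the buffer as coarse cellulose survives acid. Their DNA then contaminates the product, like the tethered proteins, and absorbance overstates the RNA available for libraries.

Test for it by universal bacterial PCR without reverse transcription, including a no-template control. A late enzyme treatment suits envelopes, but here repeated DNase degrades RNA. Instead, vortex a fresh aliquot in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, and pass the supernatant through the gDNA eliminator before purifying RNA. Repeat the PCR, which should now give no band.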